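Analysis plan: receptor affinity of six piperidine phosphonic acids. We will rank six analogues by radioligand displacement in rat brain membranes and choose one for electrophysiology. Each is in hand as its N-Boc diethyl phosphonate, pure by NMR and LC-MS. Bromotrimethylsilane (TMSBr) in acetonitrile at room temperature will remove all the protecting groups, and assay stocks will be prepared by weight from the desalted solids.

The ranking requires unalkylated amines. Ester cleavage releases ethyl bromide, which can ethylate the unmasked nitrogen even at room temperature without base. Each deprotection will therefore contain dry 3-mercaptopropyl silica (3–4 equivalents of thiol) and triethylamine (3–4 equivalents) before TMSBr is added, so that captured ethyl groups are filtered off. Support comes from one compound family, so we will try a small portion first. Desalted samples showing a species 28 mass units heavier with N-ethyl methylene signals near 3.2 ppm will be remade before ranking.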